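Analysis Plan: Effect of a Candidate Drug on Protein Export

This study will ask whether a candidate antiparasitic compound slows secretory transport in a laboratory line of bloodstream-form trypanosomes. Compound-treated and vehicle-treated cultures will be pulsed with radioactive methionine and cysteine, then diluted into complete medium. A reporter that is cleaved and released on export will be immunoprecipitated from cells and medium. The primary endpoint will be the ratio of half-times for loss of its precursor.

Chase conditions will be settled before the endpoint is measured. In procyclic Sec23/24 RNAi lines expressing variant surface glycoprotein, that protein's labeled signal builds for about 30 minutes after dilution alone and disguises early precursor loss. This probably reflects continued translation with residual label. Cycloheximide at the start of the chase removes the masking in those lines. Bloodstream forms may show a similar rise, and the inhibitor might alter their trafficking.

For both compound and vehicle, one pulse will therefore be divided among three chases: dilution alone, dilution with cycloheximide at a conventional 10–100 µg/mL, and washout with excess unlabeled methionine and cysteine. TCA-precipitable counts and total reporter in cells plus medium will be measured at 0, 10, 20, 30 and 60 minutes. Subsequent samples will be used to compare decay rates.

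If neither measure rises, dilution alone will be retained. Otherwise, we will select a treatment that stops the rise while leaving later decay unchanged, and apply it to both study arms before calculating the half-time ratio.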